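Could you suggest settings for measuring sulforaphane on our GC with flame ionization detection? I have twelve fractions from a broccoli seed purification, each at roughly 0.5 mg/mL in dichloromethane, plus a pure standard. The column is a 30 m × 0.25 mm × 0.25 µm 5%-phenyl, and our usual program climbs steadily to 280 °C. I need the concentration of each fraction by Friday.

Sulforaphane spends minutes in the column, so it can decompose there at temperatures it survives briefly in the inlet. The product, 3-butenyl isothiocyanate (3-BITC), forms along the way and emerges as a broad hump before sulforaphane. Your steady climb risks this loss however cool the injector is.

1. With helium at 1.5 mL/min, hold 60 °C for 1 minute, then climb at 10 °C/min to 150 °C. Stay there for 14 minutes, or longer if sulforaphane has not fully eluted, before baking out at 280 °C.
2. Inject at 225 °C with a 20:1 split, and keep the detector hot.
3. Overlay your standard on a solvent blank, looking for both a sharp early peak and the hump. Your detector gives no spectra, so confirm anything suspicious by GC-MS at m/z 113.
4. Once the hump is absent and 3-BITC is below 1% of the two compounds' combined area, calibrate with an internal standard and run your fractions.

These settings come from one GC-MS instrument, so your own overlay is an essential check.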